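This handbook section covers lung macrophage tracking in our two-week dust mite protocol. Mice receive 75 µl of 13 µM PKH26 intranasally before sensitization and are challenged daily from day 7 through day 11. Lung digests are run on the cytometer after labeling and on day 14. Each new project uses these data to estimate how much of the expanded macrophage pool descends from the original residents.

1. Also harvest labeled, allergen-exposed mice on day 8 and preferably day 12. Dendritic cells can carry dye transiently, leaving baseline, saline and final samples looking clean.

2. Include labeled saline mice for comparison and an undyed, challenged mouse to define autofluorescence.

3. Identify dendritic cells by low CD68, then record their labeled count and fraction. Monocytes and granulocytes can stay negative despite transfer.

4. If dendritic cells are positive, reanalyze with stricter exclusion, because they inflate resident estimates.

5. Record baseline interstitial macrophage labeling, since successful dosing can label that gate too.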